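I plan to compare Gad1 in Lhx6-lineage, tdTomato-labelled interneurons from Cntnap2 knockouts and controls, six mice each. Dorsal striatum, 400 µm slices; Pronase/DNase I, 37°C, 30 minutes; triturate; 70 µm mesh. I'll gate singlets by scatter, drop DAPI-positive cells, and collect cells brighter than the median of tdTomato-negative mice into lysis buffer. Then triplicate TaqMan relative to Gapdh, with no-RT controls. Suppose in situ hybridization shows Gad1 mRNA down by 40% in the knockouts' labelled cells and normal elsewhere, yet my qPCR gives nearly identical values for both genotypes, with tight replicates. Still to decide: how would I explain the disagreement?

Let's start with what the qPCR responds to: all the Gad1 mRNA in the tube, relative to all the Gapdh. So which cells reach the tube? Our threshold is the median of tdTomato-negative mice, and by definition about half of unlabelled cells are brighter than that.

If labelled interneurons are roughly 2% of live singlets, we collect those two cells alongside about 49 unlabelled ones, giving around 4% purity. The rest include glia, which contribute Gapdh, and medium spiny neurons, which are GABAergic and contribute their own, unchanged Gad1.

How much does that hide? A 40% fall in pure cells would shift the result by about 0.74 cycles. Even if each interneuron carries five times the Gad1 of the average contaminant, interneurons supply only about 17% of the signal. The fall becomes roughly 7%, or 0.1 cycle, which is practically what we'd see with no knockout effect at all. Tight replicates and clean no-RT controls would look the same either way.

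Could dissociation at 37°C erase the difference instead? It induces stress genes, but cancelling this deficit in 30 minutes would need a large, genotype-specific change in Gad1, which is much less likely.

So we'd explain the disagreement as dilution by unlabelled cells, and the in situ result stands. Let's gate on the distinct bright population, beyond essentially all negative-control events, then check purity by reanalysis, Lhx6 enrichment and depletion of Ppp1r1b. With a clean sort, we'd expect knockout Gad1 near 0.6 of control.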